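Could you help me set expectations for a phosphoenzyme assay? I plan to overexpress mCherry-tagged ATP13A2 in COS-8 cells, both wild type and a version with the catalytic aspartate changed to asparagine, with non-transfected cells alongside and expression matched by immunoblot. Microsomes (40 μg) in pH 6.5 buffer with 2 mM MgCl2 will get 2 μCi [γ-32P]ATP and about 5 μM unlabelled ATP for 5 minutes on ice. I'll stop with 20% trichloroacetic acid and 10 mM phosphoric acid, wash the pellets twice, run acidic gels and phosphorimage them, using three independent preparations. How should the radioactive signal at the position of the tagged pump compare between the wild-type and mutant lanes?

Let's start with the amounts. Assuming roughly 50 µL, we have 250 pmol of ATP carrying 4.4 million dpm, or about 18,000 dpm per pmol. If the roughly 160 kDa fusion is 0.1–1% of the protein, we have 0.25–2.5 pmol of pump. Even 10% occupancy gives hundreds to thousands of dpm, which is easily imaged.

Could other microsomal ATPases exhaust the ATP in five minutes? At a rough 1 nmol/mg/min on ice, they would use 200 pmol, so substantial depletion is possible. To erase the band, though, ATP must run out early and the phosphoenzyme must then decay. Without added polyamine, ATP13A2 dephosphorylates slowly, especially on ice, so we might lose some intensity but should keep the contrast. The acid quench and acidic gel then preserve the aspartyl phosphate.

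Could kinases label both proteins enough to hide the difference? They are slow on ice, and the main endogenous P-type pumps run lower, near 100–110 kDa, so background at our position should be small.

We should therefore see a clear wild-type band near 160 kDa, while the mutant, whose asparagine cannot accept the phosphate, stays at about the non-transfected background despite matched expression.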